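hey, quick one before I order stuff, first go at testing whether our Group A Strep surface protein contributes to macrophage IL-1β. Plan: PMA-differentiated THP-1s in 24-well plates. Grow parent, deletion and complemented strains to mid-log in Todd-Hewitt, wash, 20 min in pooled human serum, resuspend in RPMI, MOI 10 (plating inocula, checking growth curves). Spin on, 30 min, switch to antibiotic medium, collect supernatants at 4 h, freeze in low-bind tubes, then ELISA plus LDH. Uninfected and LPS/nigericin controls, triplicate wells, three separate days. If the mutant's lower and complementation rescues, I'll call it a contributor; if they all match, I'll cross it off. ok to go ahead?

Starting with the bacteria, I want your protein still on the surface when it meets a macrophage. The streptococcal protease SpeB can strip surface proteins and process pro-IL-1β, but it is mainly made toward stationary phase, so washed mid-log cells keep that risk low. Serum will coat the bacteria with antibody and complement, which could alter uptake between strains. What would that do to your decision rule? Some streptococcal surface proteins hinder opsonization, so the deletion strain could be swallowed more readily even in the same serum pool. Once antibiotics go on, its wells would hold more live intracellular bacteria. If those drive IL-1β release, more bacteria with weaker activity each could give the same total as the parent, and you would cross off a real contributor. The complemented strain would match too. Inoculum counts, growth curves and LDH do not measure what got inside, and replicates would repeat the bias.

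This is only a risk, since outside bacteria can also trigger release and serum can change signaling. Results on uptake dependence are mixed between labs, so you need to test it under your conditions.

Order, but make two changes. Include a no-serum arm for each strain, and count intracellular CFU in parallel wells of both arms after the 30-minute uptake and about an hour of antibiotics, confirming extracellular killing. Where uptake differs, titrate the inocula to matched loads before interpreting IL-1β. Equal release at comparable loads would support no detectable contribution, while equal release at MOI 10 alone leaves the question open.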